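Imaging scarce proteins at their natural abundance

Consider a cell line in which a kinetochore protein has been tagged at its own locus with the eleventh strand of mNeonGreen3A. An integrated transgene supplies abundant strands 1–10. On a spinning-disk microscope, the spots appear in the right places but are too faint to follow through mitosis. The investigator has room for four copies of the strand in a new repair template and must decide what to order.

The repeat should be redesigned before any cells are edited. Four native mNeonGreen3A strands are barely brighter than one, even with spacers and ample partner. Their hydrophobic residues probably stick together, although this explanation rests on structure prediction.

Shorten every repeat to positions 1–13. This removes an aspartate and two methionines that the barrel scarcely needs, and the methionines belong to the predicted sticky cluster. Prepare versions with one or two added terminal aspartates to encourage repulsion, each with or without tyrosine replacing phenylalanine 12. Retain five-residue glycine-serine spacers.

Screen the candidates as arrays beside the native array, because single tags can conceal the defect. Transient histone H2B fusions are convenient. Use a reference fluorophore on the same transcript, a fourfold excess of separately marked large-fragment plasmid, and constant total DNA. Rank them by the median green-to-reference ratio in marker-positive cells, with single tags and intact protein as benchmarks.

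A good four-copy design should roughly double its single tag's signal. Check its spectrum and look for aggregates before ordering the template.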